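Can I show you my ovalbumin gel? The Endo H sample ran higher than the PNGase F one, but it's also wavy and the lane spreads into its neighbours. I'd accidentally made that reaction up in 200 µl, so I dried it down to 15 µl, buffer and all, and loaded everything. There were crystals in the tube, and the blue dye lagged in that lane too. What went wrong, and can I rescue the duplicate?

From your description, that lane had too much salt. Drying 200 µl to 15 µl concentrated the buffer about 13-fold, so a 50 mM buffer became nearly 0.7 M. That explains the crystals, lagging dye and wavy, spreading lane. The duplicate should be fine once you desalt it, and I'd use a spin concentrator.

1. If you've already dried it down, add water back to 200 µl and mix until the crystals dissolve.

2. Transfer it to a 10 kDa cutoff, 0.5 ml concentrator, top up with 20 mM Tris at about pH 7.5, and spin to roughly 30 to 50 µl. Refill and spin once more.

3. Add sample buffer to 1x, heat at 95 °C for 5 minutes, and load about 2 µg for Coomassie.

4. Run it beside untreated and PNGase F samples at matching volumes, with 1x sample buffer in the empty wells. A level dye front tells you the salt is gone.

Precipitation is better if the reaction contains SDS or you've already added sample buffer, because concentrators retain detergent micelles. Methanol/chloroform removes both salt and detergent. Keep the protein at the interface when you remove the upper layer, add methanol to pellet it, and dry only briefly before dissolving in sample buffer. If the duplicate is still at 200 µl and holds 20 µg or more, you can skip cleanup and just load 15 µl with sample buffer.

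Don't read the size from the distorted lane, but the Endo H sample may still run slightly higher on a clean gel. Ovalbumin carries mostly high-mannose and hybrid glycans, and any resistant fraction will stay near the untreated position. Endo H also leaves a single GlcNAc of about 0.2 kDa. That may not resolve on ovalbumin, but a band just above the PNGase F product and clearly below untreated can still be fully digested. If most of the band hasn't shifted, the dilute digest was probably incomplete, so repeat it in 20 µl with denatured ovalbumin.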